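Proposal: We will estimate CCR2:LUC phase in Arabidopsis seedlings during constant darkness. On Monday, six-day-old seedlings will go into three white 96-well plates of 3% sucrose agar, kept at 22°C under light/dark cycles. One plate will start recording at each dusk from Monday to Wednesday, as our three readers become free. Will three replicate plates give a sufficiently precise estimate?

Review: These plates share a recording protocol, but reach it after different waits. Living tissue retains states acquired beforehand, so uniform measurement does not make samples equivalent. Rat visceral fat, for example, responds to angiotensin II in culture if collected midway through the light period, yet seems unresponsive if collected at lights-on.

Your seedlings will bring zero, one or two cycles in the wells to the reader. Expect Wednesday's plate to peak about two hours later in its cycle than Monday's. You would mistake that drift for random scatter, and repeating the schedule would preserve the bias.

For unknown reasons, extra cycles in these wells delay phase by roughly an hour each, increase damping and leave more traces unfittable. Before choosing a replicate number, stagger sowing by a day per plate. Transfer each batch at six days old, late in the light period, and record from that dusk. Estimate variability from those runs, and report the percentage of failed fits beside each phase.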